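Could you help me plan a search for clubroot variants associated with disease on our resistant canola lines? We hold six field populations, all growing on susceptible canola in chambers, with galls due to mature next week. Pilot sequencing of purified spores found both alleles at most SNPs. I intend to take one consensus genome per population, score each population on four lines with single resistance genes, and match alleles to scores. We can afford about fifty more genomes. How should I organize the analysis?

A quick association would pair each population's majority alleles with disease that a minority genotype may have caused. The consensus might not describe any real strain. You need genotypes and scores from the same uniform material first.

1. Reserve parental tissue, then digest fresh, mature galls with 1% cellulase and 0.5% pectolyase in protoplast buffer for 90 minutes.
2. Pick about eight intact, single spore-filled host cells per population. Rinse each until no free spores are visible.
3. Break each with beads and inoculate a separate pot of susceptible seedlings. Expect most pots to develop galls, whereas single spores would leave most healthy. Despite holding thousands of spores, a cell usually yields a nearly pure isolate.
4. Sequence parents and isolates to about 40× or more, requiring depth of at least 10 and minor-allele frequency of at least 5% for mixed calls. Re-isolate anything clearly above 1% mixed SNPs. This check matters because the approach rests on one laboratory's experience.
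5. Score the accepted isolates on your four lines, then test associations, allowing for relatedness.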